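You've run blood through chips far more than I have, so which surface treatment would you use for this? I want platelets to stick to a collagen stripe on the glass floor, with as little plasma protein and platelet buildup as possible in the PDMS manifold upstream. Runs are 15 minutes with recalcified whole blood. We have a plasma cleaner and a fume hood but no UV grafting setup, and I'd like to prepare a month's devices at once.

I'd use a BSA block on the day, with the PDMS parts cast in advance and stored dry. It is the usual choice for collagen flow assays, is generally enough for 15 minutes, and also blocks the bare glass while leaving the collagen adhesive.

1. Cast, punch and clean the month's PDMS, then store it covered. Keep the manifold short, with gentle branches and no dead corners, because stagnant blood clots whatever the coating.
2. The day before or on the day, pattern fibrillar type I collagen at 100 µg/mL on clean glass, incubate for an hour in a humid box and rinse.
3. Clamp or vacuum seal the PDMS over the stripe. Don't plasma treat the patterned glass, as that damages the collagen.
4. Fill the device and tubing with filtered 1 to 2% BSA in HEPES-buffered saline for 30 to 60 minutes. Rinse and keep everything wet.
5. Recalcify immediately before each run and withdraw the blood from the outlet. Corn trypsin inhibitor at about 40 µg/mL, ideally added at collection, suppresses contact activation, which can matter more than the coating over 15 minutes.

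If the manifold still fouls, treat the native PDMS with 1% Pluronic F-127 for an hour and rinse before assembly, so that it stays off the collagen. Skip plasma here, because Pluronic anchors to hydrophobic surfaces.

If you need the treatment built into the stored batch, try blending about 0.25 to 0.5% PDMS-PEG block copolymer into the prepolymer, checking sealing and platelet adhesion on both fresh and month-old devices. PEG-silane after plasma also needs no UV, but its performance after storage is less predictable.

Another batch option is a phosphorylcholine (MPC) polymer, such as Lipidure-CM5206, at 0.5 wt% in 1:9 (v/v) ethanol/chloroform. Applied from ethanol alone it may give little protection, probably because the PDMS must swell to anchor it. Coat the manifold briefly in the hood and dry it completely before assembly over the collagen. It reduces albumin adsorption, but performance with blood and after storage is less certain, so make the same checks.

Before committing the batch, do one full run with labelled platelets and fibrinogen, imaging both manifold and stripe. Platelets scattered along the walls suggest poor blocking. Fibrin strands upstream indicate coagulation, in which case mix in the calcium continuously just before the chip.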